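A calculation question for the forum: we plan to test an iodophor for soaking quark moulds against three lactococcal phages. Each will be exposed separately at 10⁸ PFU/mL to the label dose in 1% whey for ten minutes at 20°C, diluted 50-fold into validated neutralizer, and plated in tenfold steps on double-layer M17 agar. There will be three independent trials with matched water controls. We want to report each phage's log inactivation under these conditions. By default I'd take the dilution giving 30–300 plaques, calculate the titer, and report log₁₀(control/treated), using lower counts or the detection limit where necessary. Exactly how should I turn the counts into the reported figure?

Each plaque records one unit that can still infect your host, so your ratio measures inactivation provided nothing else removes plaques from the treated sample. Iodine carried over could keep killing phage or damage the lawn, but your 50-fold dilution into validated neutralizer deals with that. Losses to tube walls, handling and ten minutes at 20°C are shared by the matched controls. Whey will consume some iodine, but that is part of the condition you are reporting. Clumping could make several survivors register as one, although nothing here points to it, and your result is conventionally expressed as loss of plaque-forming units anyway.

For the titer, divide the plaque count by the volume plated in mL, then multiply by 50 and by the further dilution factor. For example, 80 plaques from 0.1 mL of a hundredfold dilution of the neutralized sample would give 4 × 10⁶ PFU/mL. Against a measured control of 10⁸, that is a reduction of 1.4 logs. If several plates are countable, divide their summed plaques by the total volume of original exposure mixture they represent.

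When even the least diluted plate has fewer than 30 plaques, use the actual count and mark it as less precise. When it has none, substitute one plaque in the total volume examined and report a bound. With a single 0.1 mL plate of undiluted neutralized sample, the detection limit is 500 PFU/mL, so you would report a reduction greater than about 5.3 logs.

Calculate log₁₀(control/treated) within each trial, then give the mean and standard deviation of the three values for each phage. If any trial is below detection, give the three results individually so that a bound is not averaged as though it were a measurement.

There is no appreciable risk of your default misrepresenting inactivation under these conditions, so go ahead with it.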